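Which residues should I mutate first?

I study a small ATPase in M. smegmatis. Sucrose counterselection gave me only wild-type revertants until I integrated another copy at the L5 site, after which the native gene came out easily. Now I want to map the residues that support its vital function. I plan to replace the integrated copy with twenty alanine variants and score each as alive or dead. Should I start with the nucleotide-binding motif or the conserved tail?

Start by replacing the integrated copy with an empty vector. If cells tolerate that, even a completely inactive variant can score as alive, and your map will mean nothing.

So far you know that a second copy helps you isolate the deletion. Isolation involves recombination, competition with wild-type neighbours and survival on sucrose, so it can fail for a mutant that grows well. How commonly this happens is unclear, but your own gene is easy to check.

Take your confirmed native deletion and transform it with equal amounts of empty or wild-type ATPase vector, both L5-integrating and marked differently from the resident. Select just the incoming resistance under your planned assay conditions, allowing time for small colonies. Patch for loss of the old resistance, check putative nulls by PCR and Southern, and compare true replacements per microgram.

If only wild type goes in, proceed, beginning with the binding motif. If both go in similarly, you have a viable knockout and need a complementable phenotype to score instead. Sequence very rare nulls for suppressors. If neither goes in, turn to regulated depletion.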